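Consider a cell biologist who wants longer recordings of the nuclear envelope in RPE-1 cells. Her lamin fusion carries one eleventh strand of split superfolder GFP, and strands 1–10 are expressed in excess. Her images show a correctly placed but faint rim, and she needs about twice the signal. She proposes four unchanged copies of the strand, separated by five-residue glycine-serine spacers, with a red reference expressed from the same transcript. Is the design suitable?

Yes, she should build it as drawn. Repeats need redesign when extra copies add little light, as with mNeonGreen3A, whose strands probably stick together and benefit from trimming and screening added charge. Her strand comes from superfolder GFP, which works well in ordinary spaced arrays. She can expect four copies to give roughly double or triple the signal of one, enough for her purpose. To confirm the gain, she divides the median green-to-red ratio of the array by that of the single tag and checks that the rim still looks normal.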